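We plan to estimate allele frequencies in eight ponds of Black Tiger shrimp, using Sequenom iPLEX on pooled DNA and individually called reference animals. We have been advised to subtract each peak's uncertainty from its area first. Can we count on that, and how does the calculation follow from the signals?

Subtraction can markedly tighten homozygote clusters while barely shifting heterozygotes, though better pool accuracy from that step is unproven.

A homozygote ideally yields one peak, so any area recorded for its absent allele, possibly baseline noise, pulls the ratio inward. Define x and y as the A and B areas minus their respective uncertainties. Discard weak assays and zero any negatives. Their angle in radians, rescaled, gives p = atan2(y, x)/(π/2).

Homozygotes can still lie far from 0 and 1, which correcting only heterozygotes cannot repair. Since AA, AB and BB represent frequencies of 0, 0.5 and 1, interpolate each pond's frequency between those three genotype means.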